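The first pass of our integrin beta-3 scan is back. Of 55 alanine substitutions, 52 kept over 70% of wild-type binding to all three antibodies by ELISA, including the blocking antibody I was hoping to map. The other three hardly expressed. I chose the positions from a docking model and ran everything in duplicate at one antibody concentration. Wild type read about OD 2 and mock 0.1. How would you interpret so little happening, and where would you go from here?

I suspect saturating antibody is hiding affinity losses, though the docking model may also have missed the epitope. The three poor expressers are uninformative.

1. Titrate each antibody on wild type in threefold steps from 10 µg/mL. Rescreen near its EC50, keeping OD around 1 or below and normalizing to expression. Look for selective loss of blocker binding.
2. If little changes, try arginine or glutamate substitutions, or clusters of neighboring surface residues, since single alanines are often tolerated.
3. If those fail, set the model aside and locate the epitope with human/mouse chimeras, provided the blocker distinguishes them, or by hydrogen exchange mass spectrometry.

Before ordering more mutants, compare binding to alpha-IIb/beta-3 and alpha-V/beta-3, because part of the epitope may lie on the alpha subunit.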